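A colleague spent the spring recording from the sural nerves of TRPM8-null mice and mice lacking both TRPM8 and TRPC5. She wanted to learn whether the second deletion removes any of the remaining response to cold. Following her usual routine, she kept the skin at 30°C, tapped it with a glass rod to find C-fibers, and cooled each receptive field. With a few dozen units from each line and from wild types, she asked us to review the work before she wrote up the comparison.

Written up now, the work could declare the second deletion harmless to cold sensing without ever having sampled the fibers it affects. A class missing from n units may still account for roughly 3/n of the population, which leaves several percent unexamined here. Rare, powerful cold responders can fit in that gap even if a tap would excite them.

Our main request is that she search all three lines again using ice, starting from 33–35°C. At 30°C, the skin may already be below the threshold of the fibers she needs to find. Faster perfusion will restore warmth between passes.

She should tease each filament down to one to five mechanical fields with C-fiber activity, and adjust the gain on those units until small spikes are clear. Next she should guide a 1 cm³ piece of ice slowly above the corium, never touching it. The sign to watch for is an instant burst that subsides shortly after the ice leaves. She should then place a ring there, establish that only one unit is firing, let it rewarm, and run a 60-second ramp to about 7°C. A mechanical test afterward will help distinguish nociceptors from pure thermoreceptors.

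Every filament belongs in her log, silent and multi-unit ones included, since incidence is the number positive over the number tried. Hits may be scarce, so she should budget for 100 or more per knockout.

For each search separately, she should plot total spikes, peak frequency, threshold and the share of spikes falling in the near-plateau part of her temperature trace. Only rod-found units should enter the responder percentage, as ice favors the liveliest fibers. Comparing the searches will also require rod-found units recorded from the warmer baseline.

Even with equal effort across lines, a missing class would rest on few observations. She should seek pharmacological confirmation before attributing it to TRPC5.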